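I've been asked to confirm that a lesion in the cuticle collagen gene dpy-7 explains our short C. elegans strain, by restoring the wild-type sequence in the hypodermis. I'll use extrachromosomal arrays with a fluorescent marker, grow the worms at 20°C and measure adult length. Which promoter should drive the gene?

Arrays get lost, but the marker will tell me which animals carry one.

The obvious choice, dpy-7's own promoter, fires in pulses tied to the molts. An intermittent driver could fail in the correct cells if its product were needed between pulses. That is the untested explanation for why collagen promoters can leave a Smad mutant short. Labs report mixed results there, so for a Smad I'd start with elt-3, check it against the collagen drivers, and try any failure alongside pharyngeal expression.

But that problem needs a mismatch between supply and demand, and I have none. My protein is a collagen, made when new cuticle is being built, and its own promoter provides precisely that schedule.

I'll use the dpy-7 promoter, establish several lines from fluorescent larvae, and compare synchronized adults with their non-transgenic siblings. Restored length will confirm the assignment.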